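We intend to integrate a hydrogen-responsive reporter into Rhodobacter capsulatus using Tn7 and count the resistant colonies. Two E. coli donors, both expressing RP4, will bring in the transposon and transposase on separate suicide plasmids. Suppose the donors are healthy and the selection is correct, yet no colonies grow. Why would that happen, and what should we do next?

Wild-type R. sphaeroides can behave this way, and a conjugal helper recovers integrants there, though no one has established why. Pre-expressing tnsABCD also improves recovery, perhaps because transient expression is inadequate or because only one plasmid must then enter. For R. capsulatus, test the benefit directly. Mate one recipient culture with and without a pEVS104 helper, in triplicate, alongside a no-transposase control. Retain the helper if integrants per viable recipient clearly rise. If both matings fail, recheck donors and selection, then try supplying tnsABCD beforehand on a curable plasmid that replicates in your host.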